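A biochemist would naturally assume that if an enzyme breaks up a protein complex, collecting that complex will reveal the damage. But when the enzyme holds under one percent of the copies, even halving a component in those barely moves the total. Collecting the enzyme's own share exposes it.

Mouse researchers face a related trap. Animals that usually change their choice after a mistake can appear to persist in it, because occasional inattentive stretches supply so many errors. Both measurements blend a distinctive minority with a majority doing something else.

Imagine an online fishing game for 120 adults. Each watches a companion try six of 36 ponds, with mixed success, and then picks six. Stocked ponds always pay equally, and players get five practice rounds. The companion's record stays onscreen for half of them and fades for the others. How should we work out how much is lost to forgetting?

Simply subtracting group scores would create another blend, in which a drastic shift by a few masquerades as a small shift by all. Like the inattentive stretches, a few players can supply a disproportionate share of mistakes, and the estimate of forgetting would come out too high.

For reasons still unknown, taking a demonstration away leads some adults to repeat every choice, even the failures, and practice doesn't cure it. These players have forgotten no ponds. Since they can't be picked out in advance, find them from their choices. Among rounds where the companion failed at least once, count each player's exact copies, and treat half or more as a habit. Then report how common the habit is in each group, and how much of the gap remains without those players, before naming it a memory cost.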